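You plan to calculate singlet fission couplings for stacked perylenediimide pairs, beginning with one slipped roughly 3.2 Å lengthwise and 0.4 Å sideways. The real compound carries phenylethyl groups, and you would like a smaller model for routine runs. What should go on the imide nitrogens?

A quick hydrogen- or methyl-capped calculation will underestimate this pair's coupling by about 40%.

1. Disregard matching excitation energies as evidence for the cap, because trimming barely alters them.
2. Retain ethyl or longer at this packing, because ethyl reproduces the phenylethyl coupling to about a tenth.
3. At other slips, where ethyl is unproven, compute capped and complete dimers with the same geometry and method. This exposes the trimming error directly.
4. Extend the cap until the couplings agree within your tolerance, then use it for that packing.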